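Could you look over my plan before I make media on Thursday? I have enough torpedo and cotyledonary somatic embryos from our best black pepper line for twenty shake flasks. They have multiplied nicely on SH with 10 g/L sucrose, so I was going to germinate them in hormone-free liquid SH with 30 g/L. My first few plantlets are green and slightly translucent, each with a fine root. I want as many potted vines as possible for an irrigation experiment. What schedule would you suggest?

Replace all the sucrose in Thursday's conversion medium with 30 g/L glucose. Pepper converted on sucrose tends to be glassy and weakly rooted, and about half may die in hardening even after rooting on charcoal. Glucose builds thick taproots that let nearly all establish under controlled conditions. Refresh the liquid at 15 days, pot strong plantlets directly at about 30, and bag them for another 15. Leave multiplication on sucrose. Few varieties have been checked, so first take three flasks per sugar through hardening and compare surviving plants per starting embryo.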